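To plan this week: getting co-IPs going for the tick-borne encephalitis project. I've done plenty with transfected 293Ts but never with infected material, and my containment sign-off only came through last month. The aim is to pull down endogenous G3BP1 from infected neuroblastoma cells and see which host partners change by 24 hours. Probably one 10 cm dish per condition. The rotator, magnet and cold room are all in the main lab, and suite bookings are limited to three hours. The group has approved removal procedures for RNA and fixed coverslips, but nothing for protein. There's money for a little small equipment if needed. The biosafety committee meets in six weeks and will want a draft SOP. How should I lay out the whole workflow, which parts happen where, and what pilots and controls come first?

I'll do everything through the final bead wash inside the suite and bring out only heated SDS eluates, once that removal procedure is validated and approved. Mild IP lysis can't be assumed to inactivate TBEV. That means buying a dedicated magnet, a small rotator for the suite fridge, and a heat block if needed.

This week I'll see the biosafety officer to confirm the pilots are covered, agree validation criteria and arrange an experienced partner. Weeks one and two are for optimising on uninfected neuroblastoma cells in the main lab. I'll start with one dish in 500 µL of 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with inhibitors, using 2 to 5 µg antibody prebound to 25 µL magnetic beads. CAPRIN1 and USP10 are my positive partners. An arsenite-treated dish will show whether granule formation sends G3BP1 into the pellet. If yield is poor, I'll pool two dishes. Then comes a timed mock rehearsal.

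Each experiment needs two bookings, one to infect and one at 24 hours. Harvest allows 20 minutes for setup, 35 for lysis and clearing in a sealed rotor, 60 for binding, 15 for washes, 20 for elution and heating, and 30 for cleanup. Controls are mock, matched IgG, inputs and fixed coverslips for infection rate, with an RNase arm later. For mass spec, I'll want four biological replicates and SP3 or S-Trap cleanup.

Weeks three to five go to validating the candidate treatment, 2% SDS sample buffer at 95 °C for ten minutes, on both eluates and inputs at the highest expected load. I'll make these from infected cells, since a detergent that inactivates free virus can still leave a cell lysate infectious. This needs replicate runs, detergent dilution or removal, serial passage on permissive cells, and untreated, cytotoxicity and low-dose spike controls. Passaging is the slow part, so I'll book those slots now.

The SOP will specify sample limits, verified temperature, tube decontamination, spill response and release records. Heating stays mandatory even when a booking runs short, because SDS being a strong denaturant doesn't establish that it works alone on TBEV-infected cells. If approval slips, eluates wait frozen inside containment.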